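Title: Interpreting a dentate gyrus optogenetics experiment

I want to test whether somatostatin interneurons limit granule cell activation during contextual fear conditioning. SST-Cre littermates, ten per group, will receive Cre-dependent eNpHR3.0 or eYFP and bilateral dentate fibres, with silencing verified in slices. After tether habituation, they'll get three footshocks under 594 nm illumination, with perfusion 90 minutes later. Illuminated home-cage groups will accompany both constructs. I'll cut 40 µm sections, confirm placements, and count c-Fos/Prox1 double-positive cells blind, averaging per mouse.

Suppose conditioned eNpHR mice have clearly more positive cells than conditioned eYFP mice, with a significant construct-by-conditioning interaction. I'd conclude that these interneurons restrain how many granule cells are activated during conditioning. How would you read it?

We need to consider whether the extra labelled granule cells could appear even if somatostatin interneurons normally did nothing to restrain them. Light can warm tissue or act as a cue, and fibres cause damage, but the eYFP mice share those exposures. Silencing might raise c-Fos regardless of experience, but the illuminated home-cage groups measure that, and the interaction shows a larger effect with conditioning.

Halorhodopsin has quirks that eYFP cannot reproduce. It loads cells with chloride and can cause rebound firing when the light ends. Here, though, the loaded cells are the interneurons, so rebound should mainly deliver a brief burst of inhibition to granule cells. That is an unlikely source of substantially more c-Fos. Silencing that faded during the session would likewise tend to shrink the difference.

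Virus could also reach somatostatin cells in overlying CA1, but dentate fibres concentrate light at and below their tips, and placements are checked. Prox1 keeps mossy cells out of our count, and 90 minutes suits c-Fos protein induced during the session.

That leaves the meaning of the measurement. We are counting cells that cross an activity-dependent expression threshold, which is a reasonable meaning of activated, although it will not capture every cell that fired. The design does not separate shocks from exploration of a new context, or direct inhibition from effects through the local circuit. However, your claim concerns activation during conditioning, which includes that exploration, and it specifies no synaptic route. Nor does it require the extra cells to store the memory.

I would go ahead as planned and read the result as you do: these interneurons restrain how many granule cells are activated during conditioning, as measured by c-Fos. I am fairly confident, because the plausible artefacts are either controlled or would tend to work against the increase.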